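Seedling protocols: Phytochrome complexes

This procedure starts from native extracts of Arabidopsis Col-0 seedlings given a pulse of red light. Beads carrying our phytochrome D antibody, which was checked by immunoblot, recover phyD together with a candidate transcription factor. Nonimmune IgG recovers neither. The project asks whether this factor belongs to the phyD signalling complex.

Establish which phytochromes are on the beads before assigning the factor.

1. Align the immunogen with the other phytochromes, especially the closely related phyB. Immunoblot validation says little about capture of folded proteins, and IgG only measures background sticking.
2. Blot input, IgG and IP samples for the factor, phyD and phyB, using selective antibodies on separate membranes. A blank input is no reason to skip a relative, because beads enrich scarce proteins.
3. Precipitate from identically treated phyD-null seedlings. This step matters most, because phyB pairs with phyD and could reach wild-type beads by either route.
4. Check phyB levels in both extracts, as extra phyB in the mutant would magnify cross-capture.
5. Read the mutant lanes. Loss of phyB and the factor from the IP, with both still in the input, shows dependence on phyD. Retention of both above IgG shows cross-reaction and leaves either phytochrome a possible partner.
6. Settle an ambiguous result with separately tagged lines expressing comparable amounts.

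How often antibodies fail this way is poorly known, so test each one.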